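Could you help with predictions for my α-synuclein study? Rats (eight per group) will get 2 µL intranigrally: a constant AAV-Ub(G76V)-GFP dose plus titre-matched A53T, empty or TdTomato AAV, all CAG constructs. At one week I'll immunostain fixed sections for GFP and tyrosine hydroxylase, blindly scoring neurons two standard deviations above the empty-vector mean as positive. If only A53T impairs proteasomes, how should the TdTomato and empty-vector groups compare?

I start with what this reporter needs. Ub(G76V)-GFP is made continuously and destroyed quickly, so accumulation indicates slower degradation provided synthesis is comparable. That is easiest to ensure in the stable cell lines and transgenic animals where such reporters are traditionally used. With AAV, copy number varies between neurons, so I need to ask whether the second virus shifts reporter production systematically.

It could compete for entry or transcription factors, but the reporter dose is constant and every group receives a titre-matched CAG vector. Assuming the same capsid, most of that competition is shared. TdTomato adds a translation burden that the empty vector lacks, although this would tend to lower reporter synthesis slightly. To create many false positives, it would have to raise production substantially against ongoing rapid degradation, and I see little reason to expect that. Variable copy number should mainly broaden both control distributions.

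I also wonder whether TdTomato could be read as GFP. It derives from a coral protein and is generally not recognised by anti-GFP antibodies. It is bright and remains fluorescent after fixation, so I would put tyrosine hydroxylase in far red and image sequentially with a narrow green emission window. With that arrangement, leakage should be small, and a TdTomato section stained without the GFP primary antibody will check it.

I therefore expect the TdTomato and empty-vector groups to look alike, with faint GFP and few positive dopaminergic neurons. If the threshold comes from the distribution of individual empty-vector neurons, about 2–3% would exceed it for normally distributed intensities, or perhaps nearer 5% with a bright tail. TdTomato should sit around that same background, while A53T should be clearly higher. That pattern would argue that the accumulation is not simply a consequence of overexpressing another protein.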